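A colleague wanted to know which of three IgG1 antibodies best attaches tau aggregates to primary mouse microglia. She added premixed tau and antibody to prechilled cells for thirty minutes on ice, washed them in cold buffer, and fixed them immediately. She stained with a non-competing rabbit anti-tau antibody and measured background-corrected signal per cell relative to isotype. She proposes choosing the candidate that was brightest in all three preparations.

Her reading is sound. Brightness can misrank antibodies when microglia spend hours taking in tau at 37°C, because Fcγ receptor engagement promotes degradation and good clearers leave less to stain. Her cells stayed on ice, where internalisation and lysosomal digestion are effectively stopped. The signal therefore reflects tau bound at the surface, which is what she set out to compare. She should keep her ratios to isotype, choose the highest as proposed, and describe the result as improved cell-surface binding.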